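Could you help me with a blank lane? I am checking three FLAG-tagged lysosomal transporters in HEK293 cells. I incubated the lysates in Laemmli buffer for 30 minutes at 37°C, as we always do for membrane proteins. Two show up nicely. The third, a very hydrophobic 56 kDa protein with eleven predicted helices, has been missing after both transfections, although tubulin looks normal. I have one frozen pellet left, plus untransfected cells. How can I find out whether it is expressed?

The natural first move is to load more lysate or add more antibody, but neither is likely to help if the protein never enters the gel. Even 37°C can make a very hydrophobic protein disappear, probably by aggregating it. Tubulin and your other transporters can look perfect while this happens.

Spend your last pellet on a room-temperature preparation, since the old lysates may be beyond recovery. Wash it and digest with DNase I so that it will pipette without heating. Mix with one volume of room-temperature 2× Laemmli buffer to reach 2% SDS and 5% β-mercaptoethanol. Split it straight away, and give one tube about 45 minutes at room temperature and the other the same time at 37°C. Prepare the untransfected cells likewise, load equal amounts side by side, and take a long exposure. Look down to about 42 kDa, because membrane proteins often run small.

Support for this fix is limited, so let those lanes decide, and call expression unconfirmed meanwhile. If both are blank, proceed to immunofluorescence, extraction and transfer changes, and plasmid and transcript checks.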